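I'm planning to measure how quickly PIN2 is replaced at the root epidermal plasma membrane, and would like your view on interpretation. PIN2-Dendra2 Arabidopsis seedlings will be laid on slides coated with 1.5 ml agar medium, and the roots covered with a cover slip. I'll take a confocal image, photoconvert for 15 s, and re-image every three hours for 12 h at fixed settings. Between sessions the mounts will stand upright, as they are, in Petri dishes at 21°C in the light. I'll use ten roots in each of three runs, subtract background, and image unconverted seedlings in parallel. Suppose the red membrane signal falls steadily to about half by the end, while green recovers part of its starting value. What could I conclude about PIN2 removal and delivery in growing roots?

Let's separate the colours. Red follows old protein leaving the membrane, whereas new green requires synthesis, delivery and oxygen-dependent chromophore maturation.

Now we look at the mount. A rapidly respiring root tip sits between agar and glass for twelve hours. Air-saturated medium holds only about 0.25 mM oxygen, which the tip can deplete locally within roughly minutes. Resupply from the cover slip edge takes hours over several millimetres, and the shoot supplies little to the tip. We should therefore expect hypoxia, which slows growth, translation and trafficking and can leave new Dendra2 dark. Even if normal turnover were much faster, we could see exactly this slow red loss and incomplete green recovery.

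Could bleaching explain it? Five imaging sessions should contribute little. However, our unconverted seedlings share the same mount, so they cannot reveal the normal rate.

We could conclude only that PIN2 is lost and partly replaced in covered, probably hypoxic roots. Twelve hours is probably an overestimate of its half-life in growing roots, and green recovery probably understates normal delivery. We should keep seedlings uncovered on agar in humid dishes, cover them only briefly for imaging, and confirm that they elongate like undisturbed seedlings.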